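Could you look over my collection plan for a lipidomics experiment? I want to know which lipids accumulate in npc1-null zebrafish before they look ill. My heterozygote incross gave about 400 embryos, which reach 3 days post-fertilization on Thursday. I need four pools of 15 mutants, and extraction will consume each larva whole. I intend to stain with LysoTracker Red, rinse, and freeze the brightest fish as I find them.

Put a two-hour wait between rinsing and picking. All larvae take up the dye, and mutants start out only slightly brighter. With three siblings per mutant, your pools would include normal tissue that dilutes any lipid difference. In clean water, the siblings' olfactory placodes fade while those of mutants stay bright.

1. Rinse twice, then stain for one hour in darkness with 1 µM LysoTracker Red, alongside known wild types.
2. Rinse three times, and leave the larvae in dye-free egg water for two hours, dark and at 28.5°C.
3. Anesthetize in 0.16 mg/ml tricaine and inspect the placodes in front of the eyes. If wild types still glow, change the water and wait longer.
4. Collect the larvae with strongly fluorescent placodes, expecting roughly 100.

Evidence for this sort is limited, and pooling hides mistakes, so first genotype some bright and dim larvae individually. Give your comparison pools identical staining, since the dye could affect the lipid measurements. Dim siblings will include both heterozygotes and wild types.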